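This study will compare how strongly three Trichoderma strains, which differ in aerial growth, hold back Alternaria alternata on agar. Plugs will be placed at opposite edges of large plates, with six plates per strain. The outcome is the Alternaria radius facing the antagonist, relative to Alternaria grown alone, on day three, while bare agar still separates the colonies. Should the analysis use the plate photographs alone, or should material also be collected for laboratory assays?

The analysis will use photographs alone. Overhead images can mislead when one fungus has grown over or into another and coverage is taken to mean colonization, because they miss thickness and buried growth. These colonies will not have met when measured, and the outcome is surface spread, which photographs capture directly.

Inhibition will be calculated for each plate as 100 × (mean control radius − facing radius) / mean control radius. Strains will be compared by one-way analysis of variance, with plates as replicates. No colonies will be harvested for DNA.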